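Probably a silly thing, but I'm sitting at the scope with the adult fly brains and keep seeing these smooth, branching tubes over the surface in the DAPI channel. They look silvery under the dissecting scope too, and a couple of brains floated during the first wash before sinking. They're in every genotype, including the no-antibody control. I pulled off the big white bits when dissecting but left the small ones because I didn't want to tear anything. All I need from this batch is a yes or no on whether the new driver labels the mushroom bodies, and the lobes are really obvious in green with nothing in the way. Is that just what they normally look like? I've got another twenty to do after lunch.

Yes, that's normal. Those are tracheae, the air tubes that supply the brain. Trapped air makes them silvery and can float a brain until they fill with liquid, and their cuticle lining autofluoresces in the DAPI channel, which is why they show in every genotype and the no-antibody control. The big white bits you removed were most likely air sacs.

Leaving the small ones was sensible. With the lobes obvious in green and nothing obscuring them, you have your answer: the driver labels the mushroom bodies.

Dissect the next twenty the same way. Just check that any floaters have sunk before you draw off a wash, since they're easily lost up the pipette.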